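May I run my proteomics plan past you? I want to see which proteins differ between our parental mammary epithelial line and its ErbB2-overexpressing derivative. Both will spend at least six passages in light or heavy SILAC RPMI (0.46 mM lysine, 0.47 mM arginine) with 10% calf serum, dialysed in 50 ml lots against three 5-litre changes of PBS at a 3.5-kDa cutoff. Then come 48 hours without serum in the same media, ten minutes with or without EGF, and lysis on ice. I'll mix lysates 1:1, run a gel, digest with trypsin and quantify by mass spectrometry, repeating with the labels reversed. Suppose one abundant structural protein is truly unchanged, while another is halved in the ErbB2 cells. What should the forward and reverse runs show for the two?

If these ratios came out wrong, I would first look for light protein in the heavy culture, since nothing before mixing measures it. Six passages means at least six doublings and probably twelve or more, leaving at most about 1.6% of the original protein even without turnover. Three hundredfold dialysis steps give a theoretical millionfold dilution of free amino acids, and even a far poorer result would be negligible beside nearly 0.5 mM label. Digested serum protein may contribute a little, but starvation uses the same labelled media. Halving a true ratio of one would require a third of the heavy culture's protein to be light. A rough, realistic 3% would only turn 1.0 into 0.94.

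Next I would suspect conversion of heavy arginine to proline, which moves some heavy signal into satellite peaks. RPMI supplies proline and your arginine is below its usual level, both of which limit this. Any loss affects only proline-containing peptides and lowers heavy/light in both runs, whereas a real difference inverts on swapping labels.

Finally, if either structural protein is a keratin, skin contamination during gel handling could add light peptides. An abundant cellular protein should usually outweigh this, and contamination would show as a light excess in both orientations, so it would not pass unnoticed.

With ErbB2 cells heavy in the forward run, expect heavy/light ratios of about 1 for the unchanged protein and 0.5 for the halved one. In the reverse run, expect about 1 and 2, respectively. With 3% residual light label, the halved protein would read roughly 0.48 and 1.8, which leaves the interpretation intact. Expressing both runs as ErbB2/parental and taking their geometric mean cancels most of that bias. Ten minutes of EGF should not appreciably change either protein's total abundance, so the plan should work as written.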